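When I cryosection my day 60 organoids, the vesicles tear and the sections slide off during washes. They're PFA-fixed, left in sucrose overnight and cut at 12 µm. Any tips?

My best bet is incomplete cryoprotection and infiltration for the tearing, and poor slide adhesion for the losses. Fluid-filled vesicles are easily damaged by ice, and their thin walls have little support unless embedding medium gets inside.

For the tearing, I'd change these in order:

- Use 15% sucrose until the organoids sink, then 30% for 24 to 48 hours at 4°C. Follow with 1:1 30% sucrose and OCT for a few hours, then pure OCT for an hour.
- Remove excess liquid before embedding, since a sucrose film makes tissue separate from the OCT. Freeze quickly in dry ice cooled isopentane.
- Let the block equilibrate for 30 minutes at about -20°C, and cut slowly with a fresh blade and the anti-roll plate. Go warmer if it shatters and colder if it compresses. Cutting at 12 µm is reasonable, but 16 to 20 µm is more forgiving.

To keep the sections on:

- Use fresh charged slides, such as Superfrost Plus, at room temperature for pickup.
- Dry them for one to two hours before staining or freezing. Let stored slides warm in their closed box, then dry them again.
- Post-fix in 4% PFA for 5 to 10 minutes if your antigens tolerate it.
- Wash with the slides flat, pipetting beside the tissue without rocking. Skip heat retrieval if possible, or try 70°C for 20 minutes.

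To find the weak step, inspect a section straight off the blade. Lacy holes suggest ice damage, gaps around the organoid suggest poor infiltration, and scores in the same place each time mean a nicked blade. If it looks intact until washing, adhesion is the problem and your existing blocks are fine.

If the vesicles still tear, infiltrate with 7.5% gelatin in 10% sucrose at 37°C for an hour, set at 4°C, then freeze and cut at around -25°C. For very large cysts, nicking the wall after fixation helps the medium get in.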